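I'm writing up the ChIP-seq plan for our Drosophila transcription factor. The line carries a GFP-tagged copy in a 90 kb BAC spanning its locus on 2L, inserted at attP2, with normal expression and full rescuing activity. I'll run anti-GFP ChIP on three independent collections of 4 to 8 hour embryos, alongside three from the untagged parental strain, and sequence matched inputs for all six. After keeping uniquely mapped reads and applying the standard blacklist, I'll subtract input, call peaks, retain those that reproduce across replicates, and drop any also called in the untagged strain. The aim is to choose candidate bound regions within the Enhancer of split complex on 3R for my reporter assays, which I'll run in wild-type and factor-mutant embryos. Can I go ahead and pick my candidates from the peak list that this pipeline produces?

The BAC adds extra copies of 90 kb of sequence, and extra copies can look like enrichment. But those reads will map to the source locus on 2L, and your matched inputs carry the same excess. The attP2 site is on 3L, so neither location should create a peak in your region on 3R. Normal expression and full rescue also make it unlikely that the tag is sending much of the protein to the wrong places.

The complex does contain seven related bHLH genes, so we should consider whether keeping only unique reads could erase real sites. Their similarity lies mostly in coding sequence and short regulatory motifs, and I'd expect reads of ordinary length to map well across the flanking DNA you want to clone.

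More relevant is that these genes are very active at 4 to 8 hours. Open, heavily transcribed chromatin tends to come down in a ChIP whatever the antibody, and input subtraction doesn't fully correct that. Your untagged embryos have the same open chromatin and meet the same antibody and beads, so they should expose that background. Dropping shared peaks could cost you a real site, but you need a few good candidates and can afford an incomplete list.

What the untagged strain can't reveal is the tagged factor being crosslinked at an enhancer where it lingers without doing anything. Such a peak could reproduce in all three collections. That would matter if you were claiming regulation from the peaks alone, but your reporters in wild-type and mutant embryos will test whether each fragment's activity depends on the factor. An incidental peak should cost you only a construct.

I'm confident the design is sound for this purpose. Go ahead and pick your candidates from that list.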